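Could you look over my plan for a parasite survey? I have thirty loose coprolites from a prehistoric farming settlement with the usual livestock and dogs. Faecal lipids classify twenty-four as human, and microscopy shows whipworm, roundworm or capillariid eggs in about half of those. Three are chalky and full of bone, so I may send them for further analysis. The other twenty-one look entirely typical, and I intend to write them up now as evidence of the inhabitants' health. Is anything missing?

Please send the twenty-one for host DNA testing along with the odd three. Even a typical specimen with clean human lipids can prove rich in dog DNA, and checking only the suspicious ones would leave any such cases in your results. The evidence is too sparse to predict how many you will find.

First, have about 0.25 g of each interior extracted and shotgun sequenced to 2–4 million reads. Include blanks, adjacent sediment and, if available, coprolites of known origin.

Next, classify unique reads of 24 bases or longer against a broad database. Report the dog and human counts, and divide the dog count by their sum. Judge that fraction against your controls, as there is no established pass mark. Look for short fragments with C-to-T changes at their ends, and consider contamination or a meal of dog meat.

Finally, base your health conclusions on specimens where both methods indicate humans. List dog-dominated ones separately as possibly canine, and those without usable DNA as unconfirmed. Keep all your egg identifications, since shallow sequencing readily misses parasites, but remember that capillariid eggs can simply pass through with food.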